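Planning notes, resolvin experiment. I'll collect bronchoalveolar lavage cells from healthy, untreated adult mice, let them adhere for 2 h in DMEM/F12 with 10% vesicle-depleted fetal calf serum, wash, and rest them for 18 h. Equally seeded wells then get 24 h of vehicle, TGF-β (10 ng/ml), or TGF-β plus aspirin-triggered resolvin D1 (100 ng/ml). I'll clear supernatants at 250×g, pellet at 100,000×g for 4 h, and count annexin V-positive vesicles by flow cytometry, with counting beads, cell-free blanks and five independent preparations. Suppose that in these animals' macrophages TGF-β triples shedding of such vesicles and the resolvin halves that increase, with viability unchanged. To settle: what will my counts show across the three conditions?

Let's put rough numbers on the board. A healthy mouse yields around 100,000 lavage cells, nearly all macrophages, so we will probably pool animals. With 100,000 cells in 0.5 ml, and a guess of 10 to 100 detectable vesicles per cell per day, we get one to ten million per well. Even a tenth of that is plenty to count.

Could a reagent run out over 24 h? TGF-β at 10 ng/ml is about 0.4 nM, or a million molecules per cell, against perhaps thousands of receptors. The resolvin is about 270 nM, well above its usual low-nanomolar working range, and the aspirin-triggered form resists enzymatic inactivation. Depletion is unlikely to erase the effects we are supposing.

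Next, we are measuring shedding minus removal, and macrophages eat phosphatidylserine-positive particles. If they clear a similar fraction in every well, the ratios survive. To cancel a tripling, TGF-β would have to at least triple clearance, with clearance already fast on a 24 h scale. Our vesicles spread through millimetres of medium above a thin layer of cells, so differences in uptake should shift the numbers only modestly.

Finally, could the counting flatten the differences? The cytometer misses the smallest vesicles, and the long spin loses some to clumping, but both should cost each condition a similar fraction. Background matters more: if it equalled the vehicle signal, a true 1:3:2 would read as 1:2:1.5. Depleted serum keeps it low, and our cell-free blanks let us subtract it. Unchanged viability also means that debris passing the 250×g spin should not favour one group.

So we should see the lowest counts with vehicle, the highest with TGF-β, and intermediate counts with TGF-β plus resolvin, at roughly 1:3:2 after blank subtraction. Halving the increase puts the resolvin wells about a third below TGF-β alone, and still about twice vehicle.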